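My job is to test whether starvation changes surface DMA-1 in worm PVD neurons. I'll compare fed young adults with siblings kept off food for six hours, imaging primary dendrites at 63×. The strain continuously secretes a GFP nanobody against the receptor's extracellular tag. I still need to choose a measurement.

I'd be assigning a signal to one compartment after hours in which it could cross into another and inflate the count. Liposome selections suffer something similar: inactive genes get copied, probably because a nucleotide seeps over from sacs containing active enzyme.

My crossing would be endocytosis, which carries nanobody inside with DMA-1. If hunger slows uptake, I could mistake fading for receptor withdrawal.

Green records previous surface exposure, probably largely from internalized receptor, so less endocytosis can mean less light. I'll first compare summed punctate and diffuse green in fed worms, checking puncta against the endosome marker RAB-7. Then I'll measure intensity and puncta per micron in both groups. If both fall, I'll check receptor expression and nanobody secretion, and suspect reduced uptake before surface loss.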